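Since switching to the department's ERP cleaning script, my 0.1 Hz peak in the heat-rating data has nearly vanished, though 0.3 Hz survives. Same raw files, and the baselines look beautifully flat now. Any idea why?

The script's high-pass filter is by far the likeliest cause. A cutoff around 0.2 to 0.3 Hz can nearly erase 0.1 Hz while leaving much of 0.3 Hz. Those flat baselines fit too, because your slow response looks like drift to an ERP script. Your raw files still contain it.

I'd check these in order:

1. Look at the high-pass setting, including defaults inside import or cleaning functions. Even a 0.1 Hz cutoff can halve your peak. Lower it to 0.01 Hz on the continuous recording, or turn it off and remove one linear trend per block.
2. Look for detrending or baseline correction of short epochs. Doing either piece by piece and rejoining the pieces can remove or distort the slow wave. Keep long segments containing whole cycles, ideally ten or more. Subtracting one constant from a whole block is harmless.
3. Check automatic artefact removal. ICA may discard a slow component, or the script may carry forward the heavily filtered copy used to fit it. Apply the weights to gently filtered data and review the rejected components. EEGLAB's clean_rawdata also has its own drift filter, which you should disable.

The quickest test is to run one participant and plot the amplitude at 0.1 and 0.3 Hz after every step. Use plain amplitude, because a filter reduces neighbouring noise too, so signal-to-noise ratios can hide the loss. If the script is hard to open up, add equal sine waves at both frequencies to a raw file and see how much of each emerges. If the ratings themselves pass through it, take them out, as they need little beyond mean removal.

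Reprocess from raw rather than scaling the peak back up, and fall back on your old pipeline if necessary. Recompute 0.2 and 0.3 Hz as well, since they may also be attenuated. Continuous rating can itself contribute to those harmonics, so measure the heat response at 0.1 Hz and include them only if you can confirm and estimate them in runs without rating. Expect the baselines to wander again, and check the restored peak's scalp distribution, because heat can also drive periodic sweating.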